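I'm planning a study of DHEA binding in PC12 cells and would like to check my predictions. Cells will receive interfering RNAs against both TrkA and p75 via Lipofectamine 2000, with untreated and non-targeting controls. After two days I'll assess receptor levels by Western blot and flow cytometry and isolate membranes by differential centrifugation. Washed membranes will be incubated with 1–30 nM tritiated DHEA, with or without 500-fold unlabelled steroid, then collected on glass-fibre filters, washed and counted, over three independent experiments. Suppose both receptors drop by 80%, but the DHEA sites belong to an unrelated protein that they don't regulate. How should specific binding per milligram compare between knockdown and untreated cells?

If the DHEA sites belong to a protein that TrkA and p75 do not regulate, removing 80% of those receptors changes neither the number of sites nor their affinity. So I need only ask whether something else about the treatment would alter binding per milligram.

The transfection itself is my first thought, because cationic lipid can stress cells and enter their membranes, and DHEA is lipophilic. To mimic a real knockdown effect, though, it would have to eliminate most of an unrelated protein's binding two days later, in membranes that have been isolated and washed. An ordinary, tolerated Lipofectamine treatment is very unlikely to do that. Residual lipid might slightly alter steroid partitioning, but that would appear both with and without unlabelled competitor and largely subtract out. The non-targeting control receives the same treatment, so it would expose any substantial procedural effect.

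I also wonder about the denominator, since losing receptors or changing growth could alter the protein recovered. TrkA and p75 make up a tiny share of membrane protein, so their loss would not noticeably enrich the remaining sites. PC12 cells in normal serum-containing medium do not depend on NGF for survival, and a modest fall in cell number is handled by normalizing per milligram. It would take a major change in membrane composition to matter, and I see no reason to expect one.

I therefore predict essentially the same specific binding per milligram in knockdown, untreated and non-targeting cells. The curves should overlap across 1–30 nM, with similar Kd and Bmax and a knockdown-to-untreated ratio near one, even though the blots and flow cytometry confirm the 80% receptor loss.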